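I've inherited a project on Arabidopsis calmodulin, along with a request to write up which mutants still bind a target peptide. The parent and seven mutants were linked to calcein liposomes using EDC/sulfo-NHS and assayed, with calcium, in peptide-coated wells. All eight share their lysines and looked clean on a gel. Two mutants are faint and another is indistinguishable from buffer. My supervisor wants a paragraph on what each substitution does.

A quick write-up would call three mutants defective when all three might bind perfectly well. What was measured was the conjugate. Changes at residues other than lysine can wipe out its signal, probably because less protein attaches or the binding surface ends up hidden. Adding more protein to the reaction isn't a dependable cure.

So I'll fix the attachment point. All eight get the same Avi-tag at a terminus clear of the peptide site, followed by BirA treatment and thorough cleanup of free biotin. Once a neutravidin gel shift shows nearly complete labeling, I'll load them onto aliquots of one streptavidin liposome batch. I'll begin near 1–4 nM protein with 1 µM lipid and choose a common loading that doesn't overshoot the peak. Each mutant also gets wells containing only blocker.

If binding returns, the old coupling was the likely culprit. If it doesn't, a real defect becomes credible, and I can confirm it by BLI with free calmodulin. Nobody knows how often this artifact occurs. For now, my draft will describe two weak conjugates and one without detectable binding.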